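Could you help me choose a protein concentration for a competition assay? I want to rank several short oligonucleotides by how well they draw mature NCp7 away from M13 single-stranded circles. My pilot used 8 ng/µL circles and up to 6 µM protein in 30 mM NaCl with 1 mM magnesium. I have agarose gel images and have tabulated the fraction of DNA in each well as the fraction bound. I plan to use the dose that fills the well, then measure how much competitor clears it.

Change the readout before choosing the dose. Well signal mainly reports aggregation, and a competitor could clear the well while the circles remain loaded with protein. Individual circles bound by near-saturating NCp7 are compact enough to run ahead of free DNA, despite their extra mass and reduced charge. Your table would count these as unbound.

1. Work out the concentrations. Each ng/µL of DNA is about 3 µM nucleotide, so your pilot contained 24 µM and reached one protein per four nucleotides. Concentrated DNA, excess protein and low salt all promote fusion into aggregates.

2. Move to 1 ng/µL circles, 100 mM NaCl and 1 mM magnesium at pH 7.4. Incubate for 30 minutes at 37 °C, keeping the time constant because fusion continues as samples stand.

3. Titrate from zero to about 0.6 µM NCp7. Sample closely around 0.30–0.38 µM, which gives one protein per 8–10 nucleotides.

4. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain it. Mark the free circles and any linear contaminant in the control.

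5. Measure band positions on both sides of that mark. Expect progressive acceleration followed by smearing. Record discrete slower bands as probable coating, and keep smear and well signal in their own category.

6. Verify the assignment. Diluting both partners at a fixed ratio should favour the fast band over the smear. Atomic force microscopy can confirm individual compact particles.

7. Choose the lowest dose giving a nearly maximal forward shift without smearing. Titrate each competitor and follow the band's return towards the free position, including controls with circles and competitor alone.

Rank the oligonucleotides by the concentration that reverses half the shift. Treat this as a relative ranking, since mobility need not be proportional to occupancy and an unshifted circle may still carry some protein.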